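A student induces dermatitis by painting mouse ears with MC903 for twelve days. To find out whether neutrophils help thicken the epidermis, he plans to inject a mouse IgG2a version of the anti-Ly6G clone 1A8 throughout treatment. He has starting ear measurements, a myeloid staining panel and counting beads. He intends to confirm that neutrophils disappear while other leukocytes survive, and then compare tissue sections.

**1. What could his intended check miss?**

It could miss a gain in another population. Murinized 1A8 can remove virtually all neutrophils while monocytes accumulate in blood and inflamed skin. These might stand in for neutrophils or alter thickness independently, clouding any result. The supporting evidence is small, and an effect on thickening is unproven, so he must measure monocytes in his own strain.

**2. How should he validate the treatment?**

He should pair each depleting antibody with an MC903-treated, isotype-matched group. Blood is drawn at baseline, 24 hours after each dose and immediately before redosing, and ears are harvested at the endpoint.

Injected antibody hides Ly6G, so he gates live CD45+ CD11b+ cells and defines neutrophils as Ly6C-intermediate and Siglec-F-negative, adding CD115-negative in blood. Monocytes are the CD115-positive cells in blood and the Ly6C-high cells in skin.

Next he calculates cells per microliter and per ear, followed by depleted-to-control ratios with confidence intervals. Percentages are unsuitable because losing a fraction f inflates other shares by 1/(1−f), so removing half the leukocytes doubles them. Passing requires continuous neutrophil suppression and no material monocyte rise or fall in either compartment, relative to control variability. A broad interval cannot demonstrate stability.

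**3. What follows if monocytes increase?**

He repeats the experiment with rat 1A8 and recounts both populations. It is less efficient, especially with long dosing or in C57BL/6 mice, and is not guaranteed to spare monocytes. If it fails, he can test genetic neutropenia in the same way.

Matching effects under both regimens support a neutrophil role. No effect under either argues against one, provided both substantially reduced ear neutrophils. An effect confined to the murinized antibody could reflect deeper depletion or monocytosis, while one confined to rat antibody suggests monocyte compensation. Had monocytes been stable initially, this concern would require no repeat.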